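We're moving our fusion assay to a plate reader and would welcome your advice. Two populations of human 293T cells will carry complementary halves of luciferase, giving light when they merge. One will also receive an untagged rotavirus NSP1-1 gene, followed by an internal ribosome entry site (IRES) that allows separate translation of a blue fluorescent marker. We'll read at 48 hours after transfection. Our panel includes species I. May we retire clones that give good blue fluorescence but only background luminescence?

Retest them first, because blue confirms only delivery and transcription. With IRES constructs making green fluorescent protein (GFP), two species I proteins leave 293T cells green but unfused at about 48 hours. Alone, they fuse weakly at 18 hours. Your marker and readout might escape this, but otherwise you would retire functional clones.

Keep the clear positives. Run each dark clone beside the untagged gene alone in the same backbone, with equal DNA and separate wells for 18 and 48 hours. Add empty vector, a GFP plasmid and a known fusion protein, and stain parallel wells for nuclei and F-actin. If the known protein fails, fix the assay. If only it fuses, try another line and check expression.

"What makes the fusion disappear, and would knowing change your plan?"

The cause is unknown. The cassette could reduce production of the upstream protein, or small fused cells could be lost by the later time. The plan covers both, so it stays the same. Run the comparison and adopt whichever format and time reveal fusion.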